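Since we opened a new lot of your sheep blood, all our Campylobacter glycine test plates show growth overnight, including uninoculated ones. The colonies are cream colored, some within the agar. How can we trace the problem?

The new blood lot is the prime suspect. Colonies within uninoculated agar mean contamination got in before it set, and blood is added after autoclaving. Quarantine the lot and its plates, and repeat any tests read on them.

To confirm, pour one freshly autoclaved base four ways: alone, with glycine only, with new blood only, and with another blood lot. Also spread 0.1 mL from both opened and unopened bottles on known good agar. Incubate as usual, reading at 24 and 48 hours.

- Growth only with the new blood implicates it. A positive unopened bottle points to our supply, while only the opened one suggests contamination in use. Change lots and use single-use aliquots.
- Growth with glycine alone implicates that stock, if you add it after autoclaving. Remake and filter sterilize it.
- Growth throughout points to the autoclave, dispenser or water bath. Check the cycle, sterilize tubing and dry bottles before pouring.

If everything stays clean, enrich 1 mL of blood in broth and repeat with your full pouring routine. Gram stain whatever grows to compare it with the original colonies.

Please send us the lot number and a photo now, and keep one bottle sealed, so we can investigate and arrange replacement. Check any other media made with that blood too, as selective agars can mask contamination.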